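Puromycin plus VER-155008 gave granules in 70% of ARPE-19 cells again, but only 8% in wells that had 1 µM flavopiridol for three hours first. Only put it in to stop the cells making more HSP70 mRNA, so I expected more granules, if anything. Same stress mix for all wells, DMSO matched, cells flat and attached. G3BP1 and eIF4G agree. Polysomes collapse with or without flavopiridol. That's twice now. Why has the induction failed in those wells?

The induction probably hasn't failed technically. More likely, flavopiridol is really suppressing assembly. It inhibits CDK9 and shuts down most Pol II transcription, and blocking transcription can move nuclear RNA-binding proteins such as HuR and TIA-1 into the cytoplasm. Granules need ribosome-free mRNA as a scaffold, and the incoming proteins may coat it and keep it soluble, though that mechanism is unproven. It fits your polysome collapse, which puts the block after ribosome release.

Three hours also depletes newly made and short-lived mRNAs well beyond HSP70, so too little suitable RNA may remain. Less likely, flavopiridol is acting through another kinase.

First, stain for HuR and G3BP1 after flavopiridol, with and without stress. A nuclear to cytoplasmic HuR ratio below that of DMSO controls indicates relocation, without proving HuR is the cause. Confirm shutdown with EU labeling, and use oligo(dT) FISH to check cytoplasmic mRNA.

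Next, compare flavopiridol with three hours of triptolide (1 µM) or actinomycin D (about 5 µg/mL). Suppression by those too implicates transcription, while suppression by flavopiridol alone suggests another target. Also add flavopiridol zero, one and three hours before stress, and see whether granules fall with the HuR ratio. Relocation and RNA depletion should both build with pretreatment, whereas a direct kinase effect should be quick. An arsenite arm will show whether the block extends to another trigger, as I'd expect.

For your original question, use siRNA against HSPA1A/B, or add flavopiridol with the stress if that spares granules and leaves HuR nuclear, checking HSP70 mRNA by qPCR. A repeated drop from 70% to 8% is worth following up in its own right.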